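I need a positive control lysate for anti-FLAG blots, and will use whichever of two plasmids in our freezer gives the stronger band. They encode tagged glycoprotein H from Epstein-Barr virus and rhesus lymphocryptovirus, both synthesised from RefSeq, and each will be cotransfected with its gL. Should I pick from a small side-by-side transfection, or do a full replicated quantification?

Comparing genes copied from a database can mislead, because an error in the record can pass for a property of the natural protein. Indeed, RefSeq rhesus gH has a probable assembly error near residue 614 that preserves the frame, removes a cysteine and severely lowers expression. A claim about species would require checking it against an independent genome.

But that mistake needs you to generalise from plasmid to virus, and you only want the better of two existing tubes. A weak producer is the worse control whatever the reason. Do the small transfection, load equal total protein, and make your lysate with the plasmid that gives the stronger band.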